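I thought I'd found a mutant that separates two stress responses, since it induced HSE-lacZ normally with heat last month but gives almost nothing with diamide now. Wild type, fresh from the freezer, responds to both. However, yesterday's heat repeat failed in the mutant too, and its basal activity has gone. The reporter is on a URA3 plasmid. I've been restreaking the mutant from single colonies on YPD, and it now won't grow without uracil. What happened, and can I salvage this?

Your mutant has almost certainly lost the reporter plasmid. YPD doesn't select for URA3, and picking a single colony without the plasmid makes the loss permanent. That explains the uracil requirement and the missing basal and heat-induced activity, so the diamide result tells you nothing yet.

It should be easy to recover. Streak the mutant's frozen stock on medium lacking uracil, or, if you never froze it with the reporter, try a heavy smear from your oldest plate. If nothing grows in three days, retransform with the same plasmid the wild type carries, which takes under a week. Use the earliest mutant stock you have and confirm the mutation, since repeated restreaking can pick up suppressors. Freeze three independent transformants in 15% glycerol and keep them under selection from then on.

Then test both strains on the same day, splitting each log-phase culture into untreated, heated (39°C for an hour) and diamide-treated portions. Try your usual diamide dose alongside half and double that, and check viability, because a hypersensitive mutant may simply be too sick to make the enzyme.

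If heat induction returns while diamide still fails, you may have your separation after all, and I'd confirm it by qPCR of an Hsf1 target such as SSA4 or BTN2. Native targets that report heat well can miss an oxidant that HSE-lacZ detects. That varies between setups and may not apply to diamide or mRNA, so check in wild type first and use a target that responds to both stresses. If both responses return in the mutant, plasmid loss was the whole story.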